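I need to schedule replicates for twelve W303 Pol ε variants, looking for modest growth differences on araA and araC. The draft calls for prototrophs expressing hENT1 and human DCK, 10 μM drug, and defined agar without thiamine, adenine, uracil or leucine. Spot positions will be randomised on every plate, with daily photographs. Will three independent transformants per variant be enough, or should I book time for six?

Edge effects would normally head my list, but randomised positions keep them from consistently favouring any variant. My real concern is that the sample size assumes a signal, and the signal depends on cells turning each drug into its active form. If they do that poorly, more repeats just measure a tiny effect more precisely.

The draft leaves both conversions to DCK, deoxycytidine kinase, which is relatively weak on araA. I cannot say how much signal that costs, but even six transformants might agree nicely on a false "no difference".

So construction has to precede the calendar. With this medium, uptake is already sufficient, and sensitivity to the two drugs hinges mainly on their first phosphorylation. I will give hENT1's place to human adenosine kinase, which together with DCK sensitises cells to both.

Next I will book a five-day pilot with threefold dilutions of the engineered parent, a kinase-free control, and engineered Pol δ and Pol ε proofreading mutants. I will start at 10–20 μM and extend upward, because Pol ε proofreading mutants only begin responding near 20 μM in strains that also have hENT1 and thymidine kinase, and mine may need different doses. Once blots show even expression of both kinases, I will use the pilot's effect size and scatter to choose between three transformants and six.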